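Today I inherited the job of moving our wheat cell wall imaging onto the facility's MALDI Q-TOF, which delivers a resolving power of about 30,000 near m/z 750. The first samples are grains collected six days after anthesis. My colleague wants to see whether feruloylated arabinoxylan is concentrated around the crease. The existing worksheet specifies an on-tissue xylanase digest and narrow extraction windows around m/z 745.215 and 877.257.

Narrow windows will not make those channels selective. At six days, the arabinoxylan is loaded with acetyl groups, and the M+2 isotopes of acetylated 743 and 875 sit only about 0.01 Da from my much weaker targets. Separating them takes resolving power near 70,000, over twice what I have.

I must remove the overlap during digestion, so I am adding acetylxylan esterase to the xylanase spray, after testing that it preserves ferulate on a standard. I will interpret the crease only if both acetylated peaks disappear and both targets survive.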